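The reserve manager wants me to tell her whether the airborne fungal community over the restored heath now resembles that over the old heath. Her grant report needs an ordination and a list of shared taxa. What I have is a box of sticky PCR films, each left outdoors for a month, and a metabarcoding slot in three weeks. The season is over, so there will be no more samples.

My ordination needs amplifiable DNA, so extraction comes first. If I soaked these films in ethanol or acetone and kept only the dried residue, I might have nothing to sequence. I'll bead-beat the actual film instead, using 3 × 1 cm per PowerSoil Pro tube, barely folded, in 800 µL of lysis buffer. Yield should roughly match that of spores added without film, as long as the adhesive stays whole. That isn't established for every film or fungus, so I'll spike a spare, inspect it after beating and compare yields before cutting anything irreplaceable.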